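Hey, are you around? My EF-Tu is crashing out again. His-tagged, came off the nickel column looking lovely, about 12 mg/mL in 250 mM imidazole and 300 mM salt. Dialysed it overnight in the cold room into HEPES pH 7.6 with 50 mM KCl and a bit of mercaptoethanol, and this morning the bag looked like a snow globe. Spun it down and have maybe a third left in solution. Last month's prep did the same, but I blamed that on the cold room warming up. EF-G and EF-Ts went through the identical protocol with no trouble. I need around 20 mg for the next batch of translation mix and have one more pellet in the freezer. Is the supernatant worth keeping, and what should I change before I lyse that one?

Your dialysis buffer is missing magnesium and GDP, and that's very likely the problem. EF-Tu needs magnesium to hold its nucleotide and aggregates once it loses it. EF-G and EF-Ts don't depend on that for stability.

Keep the supernatant. Add magnesium chloride to 10 mM and GDP to 50 µM now, spin hard again, and compare it with a good batch in translation before pooling, since soluble doesn't guarantee active.

For the last pellet:

- Include 5 to 10 mM magnesium chloride and 10 to 50 µM GDP from lysis onwards.
- Dilute the eluate straight away to 3 to 5 mg/mL, and remove the imidazole promptly, ideally on a desalting column.
- Exchange into 50 mM HEPES pH 7.6, 100 mM KCl, 10% glycerol and 7 mM mercaptoethanol, plus the magnesium and GDP. Your translation mix will convert that GDP to GTP.
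- Concentrate in short spins, mixing between them, then snap freeze aliquots for −80 °C.

Try the exchange on a small portion first. If it still clouds, keep KCl at 200 to 300 mM and raise glycerol to 20%, allowing for both in your mix. I'd also start another culture today, in case you fall short of 20 mg.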